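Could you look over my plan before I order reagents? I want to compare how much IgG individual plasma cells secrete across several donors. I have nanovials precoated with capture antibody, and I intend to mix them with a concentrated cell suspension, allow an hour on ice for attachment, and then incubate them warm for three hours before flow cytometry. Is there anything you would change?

Add about 25 µg/mL of unconjugated anti-IgG to your cells before they reach the nanovials, and rinse it out cold after attachment. Chilled plasma cells still release a little IgG into the shared liquid, permanently marking non-secretors' particles unless soluble antibody catches it first. That antibody must be gone before warming, or it will intercept your measurement too. Then collect for about 30 minutes, as three hours can make moderate and strong producers indistinguishable. This dose has had limited testing, so compare background on IgM-positive cells with and without it.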